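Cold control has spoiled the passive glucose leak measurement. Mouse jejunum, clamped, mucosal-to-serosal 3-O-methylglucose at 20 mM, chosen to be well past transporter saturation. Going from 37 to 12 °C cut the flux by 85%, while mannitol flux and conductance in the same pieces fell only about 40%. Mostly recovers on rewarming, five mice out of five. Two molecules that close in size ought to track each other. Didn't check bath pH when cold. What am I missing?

Most of your warm flux is probably SGLT1 transport. A saturated carrier is running flat out, so it can still outweigh diffusion at 20 mM. Cooling largely stops it, reversibly, while the 40% fall in mannitol flux and conductance is about right for diffusion in colder water. If passive 3-O-methylglucose flux also fell 40%, it was at most a quarter of the warm total (0.15/0.60).

I'd run paired pieces at 37 °C:

1. Take a baseline in both directions, moving the 20 mM sugar and its tracer to the serosal side in matched pieces. Passive flux is symmetric, so the absorptive excess estimates active transport and the reverse flux gives an upper limit on the leak.
2. Add 0.5 mM mucosal phlorizin or vehicle. With mucosal sugar, short-circuit current should drop within minutes. Allow 20 to 30 minutes before sampling flux again.
3. Compare permeabilities (flux divided by area and concentration). If 3-O-methylglucose now matches in both directions and sits close to mannitol, that is your passive leak.
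4. If it remains well above mannitol, try 0.1 to 0.5 mM phloretin to test for GLUT2, watching conductance for damage.

Keep mannitol in each run, since SGLT1 activity can itself alter junction permeability, and balance the sugar osmotically on the opposite side. If the inhibitors give an ambiguous result, use labelled L-glucose as the passive probe.

Check the cold pH once, but a shift of a few tenths is unlikely to explain this. I'd drop cooling as the passive control, because it also slows the leak you want to measure.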